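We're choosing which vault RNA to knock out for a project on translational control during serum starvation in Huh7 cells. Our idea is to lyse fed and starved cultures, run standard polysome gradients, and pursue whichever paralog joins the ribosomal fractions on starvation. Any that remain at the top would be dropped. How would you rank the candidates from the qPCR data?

Run a formaldehyde series of 0, 0.5, 1 and 2% on fed and starved cells before dropping anything. Unfixed gradients can miss a small RNA's association with ribosomes, and retention can keep improving well beyond the usual mild fixation. The series will tell you whether that applies to vault RNAs.

Fix for 10 minutes at room temperature, stop with 100 mM glycine, wash, and sonicate in detergent. Don't reject a dose for broadening the trace. Digest fractions with proteinase K before extracting RNA, then divide each paralog's signal from 40S downward by its total. Do likewise for an unrelated cytoplasmic small RNA expressed at a similar level, and track lysis yields.

Candidates that already accompany ribosomes unfixed can be compared natively. For those that shift selectively, choose the lowest dose with nearly full attainable retention and good lysis, and use it in both conditions. Go lower if the control follows along, as that suggests bystander capture. Don't count a paralog that always stays light as associated.

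Rank by the starved-minus-fed change in comigration. Test the leaders in unfixed, starved cells by aptamer pulldown and ribosomal protein blots, with an aptamer-only control, and knock out those that pass.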